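Dear student,

When does a clean result leave something out? In reptile blood surveys, primers intended for the parasite Hepatozoon preferentially copy certain relatives when both are present. The sequence trace looks flawless, yet one infection is hidden. Any procedure that favours some sequences can make others seem absent, and will do so each time.

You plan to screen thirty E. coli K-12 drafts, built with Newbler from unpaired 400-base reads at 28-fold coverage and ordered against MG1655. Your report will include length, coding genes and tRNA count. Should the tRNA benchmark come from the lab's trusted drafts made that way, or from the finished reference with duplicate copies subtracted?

Your assembler has favourites, as those primers do, although its difficulty is with repeats longer than a read. Repeated tRNA loci are your hidden infection. A benchmark from the finished genome would be too high, and you would throw away good work.

Subtracting duplicates sounds like the cure, but it assumes that one copy of each gene survives. In fact, arrays that break contigs usually disappear altogether, as do most tRNAs in rRNA operons. Only about 46 of the 86 genes remain, and sequencing more deeply won't change that.

So use the trusted drafts. Scan them exactly as you will yours, using only the ordered sequence in both, and allow about seven genes either side of their median as a provisional margin. Align any outlier to MG1655 before you reject it.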